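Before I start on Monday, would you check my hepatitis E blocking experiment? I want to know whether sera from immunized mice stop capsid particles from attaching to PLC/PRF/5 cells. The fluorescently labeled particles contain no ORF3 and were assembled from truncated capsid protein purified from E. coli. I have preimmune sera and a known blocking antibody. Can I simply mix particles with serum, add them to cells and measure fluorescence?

Yes, go ahead. Antibody access becomes a problem when cells release virus inside a membrane, as PLC/PRF/5 cells do even without ORF3. Such stocks need deoxycholate stripping. Your particles were assembled from purified protein, so they have no envelope.

Incubate a fixed, nonsaturating amount with fourfold serum dilutions for 1 hour at 37°C, including both controls. Add the mixtures to chilled cells, allow binding, wash and read. Subtract cell-only background, and report the reciprocal dilution that halves the no-serum signal as an attachment-blocking titer.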